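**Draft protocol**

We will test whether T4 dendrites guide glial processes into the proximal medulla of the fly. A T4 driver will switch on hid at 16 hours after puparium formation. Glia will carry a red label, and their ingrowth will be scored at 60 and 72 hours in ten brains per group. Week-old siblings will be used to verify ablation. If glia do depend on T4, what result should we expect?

**Comments**

The protocol certifies the ablation in animals much older than those it scores. When a tool's reach is taken on trust, the members it has missed get treated as absent, though they may be fully effective. Small tracer injections in mouse cortex cause a related mistake: they miss the earliest-born neurons, which are then assigned to the wrong class for lack of dye.

Here the overlooked material is T4 membrane that glia could still touch. Expect a weakened defect, or possibly none, even if the dependence is real. You might then discard a correct hypothesis.

Hid needs days to remove these neurons, probably because it must build up before cells die and are cleared. About half the signal can persist at 72 hours, despite near-total adult loss. Please revise as follows.

1. Add a driver starting near puparium formation, and coexpress membrane GFP with each.
2. Image at the beginning, middle and end of glial ingrowth.
3. Normalise GFP to neuropil counterstain, and calculate loss against controls of the same stage.
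4. Score glia using the driver that leaves least T4 material during ingrowth while preserving the layers.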